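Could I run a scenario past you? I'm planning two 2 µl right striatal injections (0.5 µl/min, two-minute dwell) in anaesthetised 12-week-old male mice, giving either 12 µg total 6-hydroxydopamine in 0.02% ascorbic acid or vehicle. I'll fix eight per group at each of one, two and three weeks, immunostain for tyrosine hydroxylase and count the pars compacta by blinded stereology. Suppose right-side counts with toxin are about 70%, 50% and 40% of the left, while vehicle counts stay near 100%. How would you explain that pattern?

What I'm counting is cell bodies with enough tyrosine hydroxylase to stain, so a neuron drops out if it dies or if it turns the enzyme down far enough. The toxin enters dopamine terminals in the striatum through their transporter and damages them oxidatively within hours to days. The cell bodies lie millimetres away and respond to that axonal injury over weeks, so the decline doesn't require any lingering toxin.

What would I see if no neurons died? Injured cells can lose staining, and that could account for a fair share of the first week's 30% deficit. To explain the whole pattern, though, 60% of the neurons would have to be alive but unstained at three weeks, with more falling silent long after the toxin had gone. With 12 µg, a dose that ordinarily kills nigral neurons, I find that unlikely. Marker loss probably makes the decline run somewhat ahead of actual death, without changing the basic explanation.

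Could the injections or the comparison side produce it? Needle injury, 4 µl of fluid and ascorbate are shared by the vehicle animals, whose counts stay near 100%. Each left side is fixed and stained along with its right, and the projection is overwhelmingly uncrossed, so neither staining variation nor changes on the left could plausibly create a deficit this large.

I'd explain the pattern as progressive retrograde degeneration of right nigral dopamine neurons after toxin damage to their terminals. The successive losses of about 30, 20 and 10 percentage points suggest that it is slowing towards a partial lesion, with the remaining neurons being more resistant or projecting outside the exposed area. I'd report a 60% loss of tyrosine hydroxylase-positive neurons at three weeks, most of it probably death, and add Nissl or NeuN counts if I needed the exact fraction that had died.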